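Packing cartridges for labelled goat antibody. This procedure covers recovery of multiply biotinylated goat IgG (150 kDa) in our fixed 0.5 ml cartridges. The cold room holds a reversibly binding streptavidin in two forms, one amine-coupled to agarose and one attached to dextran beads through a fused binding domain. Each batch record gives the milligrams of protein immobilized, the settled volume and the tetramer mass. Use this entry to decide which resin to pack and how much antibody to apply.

1. Divide immobilized mg/ml by the complete tetramer's kDa and multiply by 1,000 to obtain nmol/ml. Include anchors and linkers, because their weight otherwise looks like extra binding sites.

2. Multiply by targets bound per tetramer, starting with 1.0 for amine coupling and 1.5 for the fusion. Pack the resin with the larger product. Choosing by orientation alone fails because the fusion may saturate at roughly a third of the density, leaving about half the capacity despite its better efficiency.

3. Halve the saturated fusion estimate if the beads are run half saturated to let detached ligand rebind, since empty anchoring sites capture nothing.

4. Multiply the product by 150 ÷ 1,000 for mg/ml, then by 0.5 ml and 0.8 to leave a margin. Agarose at 12 nmol/ml would allow about 0.7 mg.

5. Overload one cartridge for 30 minutes, subtract flow-through and wash protein from the input, and measure the eluate. The starting ratios rest on thin evidence from a smaller protein, and sparser coupling or another support could reverse the ranking.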